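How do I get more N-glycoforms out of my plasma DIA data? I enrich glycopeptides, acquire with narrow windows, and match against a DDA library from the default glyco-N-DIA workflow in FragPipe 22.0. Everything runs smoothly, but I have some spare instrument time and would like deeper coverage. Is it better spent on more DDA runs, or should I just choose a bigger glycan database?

Neither will complete your library. That workflow exports a glycan only if it has a UniMod identifier, so almost half of what you identify may never become matchable. Count unique peptide-glycan pairs before and after export to see your own loss.

For depth, put the DIA files straight into Byonic and let it calculate precursor mass and charge from MS1. Expect DIA-Umpire to find around a quarter as much, and MSFragger in DDA mode next to nothing. Evidence for this ranking is limited, so verify important glycans from their Y ions.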